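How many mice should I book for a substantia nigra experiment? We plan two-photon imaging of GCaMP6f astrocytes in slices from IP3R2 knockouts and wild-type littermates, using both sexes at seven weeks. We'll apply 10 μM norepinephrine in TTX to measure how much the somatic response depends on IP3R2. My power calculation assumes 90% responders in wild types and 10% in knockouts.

Best answer: Genetic background is the usual objection, but littermates take care of that.

Your calculation assumes that removing one member of a protein family turns a yes into a no. When relatives preserve part of the function, a much weakened signal still clears the threshold, and both groups score yes.

Next door, in the ventral tegmental area (VTA), roughly nine in ten knockout somata can still respond, probably through other IP3 receptors. They give a sustained rise about a third as high as the wild-type oscillations. For the nigra this is only a suspicion, but if it applies, your experiment would be underpowered and might suggest that IP3R2 hardly matters.

Your wild-type figure is uncertain too. Depending on the lab, VTA somata respond almost universally or not obviously at all, and nobody knows why.

Run a pilot before booking. Confirm wild-type responses first, using hippocampal astrocytes as a positive control if you see none. Then record both genotypes during three-minute applications. Calculate ΔF/F0 against a pre-drug baseline, inspect the shapes, and measure maximum amplitude and area under the curve over the minute after onset. Set your animal numbers from the differences in those measures and their variation between mice.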